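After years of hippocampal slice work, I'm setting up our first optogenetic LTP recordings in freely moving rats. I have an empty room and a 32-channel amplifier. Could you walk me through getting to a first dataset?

Start with one pathway and four pilot rats, allowing three months after approval.

1. Inject AAV-CaMKII-ChR2 into CA3 first, since expression takes four to six weeks.
2. Meanwhile, install a shielded arena, commutator, camera, 473 nm laser, power meter and synchronized pulse generator.
3. Implant an optrode in CA1 stratum radiatum, guided by evoked responses, with cerebellar ground and reference screws.
4. After ten days of recovery and habituation, deliver 1 to 2 ms pulses every 30 seconds at half-maximal response. Check for light artifacts in an opsin-free rat.
5. Record 30 stable minutes, induce, and follow for an hour and again at 24 hours, alongside test-pulse-only sessions.

Try theta bursts, but confirm potentiation in your pilot rats before scaling up, since slice protocols work in some awake optogenetic preparations and not others. ChR2 also follows 100 Hz poorly, so include a stimulating electrode as a fallback. Compare slopes only during quiet wakefulness, because behavioral state can mimic LTP.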